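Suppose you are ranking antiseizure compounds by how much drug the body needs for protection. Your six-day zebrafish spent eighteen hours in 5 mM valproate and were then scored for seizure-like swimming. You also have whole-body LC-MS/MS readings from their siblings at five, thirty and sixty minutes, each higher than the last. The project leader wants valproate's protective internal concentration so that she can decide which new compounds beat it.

Her ranking depends on what was inside the fish when you scored them, and you have not measured that yet. Extend your early curve and you will get something at or above the one-hour value. But these animals have functioning organs, and their rates of absorbing and clearing drug can shift overnight.

For valproate, anticipate a threefold rise between five minutes and one hour, then a return to around the five-minute level by eighteen hours. That leaves about one percent of the bath, or tens of micromolar. Assume it climbed toward the bath concentration and you could make valproate look over ten times less potent, flattering every competitor. The decline is not a consistent finding across labs, so verify it in yours.

Repeat the exposure, pairing drug measurements with behavior at one and eighteen hours. Add three- and eight-hour samples to look for the peak, and pilot each competitor separately. Include treated fish without a seizure challenge, since overnight valproate can itself reduce movement. Finally, remember that protection can persist as levels fall, and that a whole-body value does not establish brain exposure.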